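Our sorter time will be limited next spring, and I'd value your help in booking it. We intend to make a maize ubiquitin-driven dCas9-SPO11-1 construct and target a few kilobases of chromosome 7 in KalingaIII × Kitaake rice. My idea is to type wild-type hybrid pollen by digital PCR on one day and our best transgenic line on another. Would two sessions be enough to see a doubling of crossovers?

Plan on about five sessions, each with three samples: the transgenic hybrid, the wild-type hybrid and pollen mixed from both parents. At this marker spacing, false recombinants can be as frequent as genuine ones, and their rate moves between experiments. With your schedule, a change in background could pass for a transgene effect or hide one. The mixture measures that background because it contains no real recombinants.

Give each sample seven wells of 1,000–2,000 nuclei per session. Only around a fifth will be genotyped, so pool sessions to reach roughly 10,000 per sample. Work out (transgenic − mixture)/(wild type − mixture) from the frequencies, adding sessions if the two controls are close.

Before any of that, build the fusion with genomic SPO11-1. Under your promoter, it rescues sterile Kitaake spo11-1-1 plants, which the cDNA version fails to do. Other labs' results are mixed, so confirm rescue in your own nulls and judge background from your own mixture. Start the genomic cloning now, and book five three-sample sessions.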